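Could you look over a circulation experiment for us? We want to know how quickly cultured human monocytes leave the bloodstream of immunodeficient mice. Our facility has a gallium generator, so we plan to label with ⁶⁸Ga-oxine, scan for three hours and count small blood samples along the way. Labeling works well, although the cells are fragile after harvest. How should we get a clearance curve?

Give deferiprone, 26 mg/kg by gavage, 30 minutes before injecting the monocytes. Damaged cells release gallium into the blood, where your counter cannot distinguish it from cells, so clearance can look too slow. Injecting killed cells would demonstrate this without correcting it. A chelator helps the animal excrete the released metal. Deferoxamine is the choice for ⁸⁹Zr, but deferiprone works better for gallium. Dosing continues three times daily while imaging lasts, so your short session should need only the first dose.

Beforehand, check that live monocytes hold their label equally in deferiprone and buffer over three hours, with detergent-lysed cells as a release control. Include mice given labeled cells without the drug, and measure leftover background using free gallium with and without it.

The regimen rests on limited mouse work, so verify your curve by human-specific qPCR. Convert to percent injected dose per gram as 100 × cells per gram of blood ÷ cells injected. The areas under the radioactivity and qPCR curves should nearly match. Good correlation alone is insufficient.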